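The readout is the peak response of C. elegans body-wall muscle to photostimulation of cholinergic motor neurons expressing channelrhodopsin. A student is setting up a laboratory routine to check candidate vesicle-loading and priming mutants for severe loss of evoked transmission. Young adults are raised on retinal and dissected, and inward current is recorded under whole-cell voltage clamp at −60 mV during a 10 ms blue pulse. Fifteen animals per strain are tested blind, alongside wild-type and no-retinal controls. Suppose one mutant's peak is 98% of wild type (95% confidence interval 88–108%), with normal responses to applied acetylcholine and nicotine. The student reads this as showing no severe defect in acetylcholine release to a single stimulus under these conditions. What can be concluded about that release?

If release is largely intact, we'd expect a peak near wild type, and that's what we have. So how could a badly impaired terminal give the same peak?

The muscle might have compensated by becoming more sensitive, but making up for a severe loss should show in the responses to acetylcholine and nicotine, and both are normal. A light artefact would appear in the no-retinal animals. Recruited GABA neurons could add inward current, depending on the chloride in the pipette, but they are driven by the very acetylcholine we're asking about, so they're a poor substitute for it.

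What about a ceiling? Applied agonist doesn't directly test synaptic saturation, so let's put a number on it. On a simple saturating curve, losing four fifths of the transmitter while keeping 88% of the current, the bottom of our interval, requires wild type to sit at about 97% of maximum. That would have to hold across the separate contacts whose currents sum in the muscle, and any contact that failed to release would lose its share however saturated it had been. Mild underfilling could hide this way, but a severe loss would need extreme conditions. Ordinary series-resistance error likewise compresses differences without turning a fivefold drop into equality.

Then there's the stimulus. Ten milliseconds of light is a strong drive and might overcome a modest fall in release probability, while one pulse hardly tests refilling or repriming. But those possibilities concern weaker or repeated stimulation, and the student has claimed only a single stimulus under these conditions.

So I'd accept the reading. This mutant shows no severe defect in acetylcholine release to this pulse, although subtler defects and failure during sustained activity remain open. The routine can go ahead as planned.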